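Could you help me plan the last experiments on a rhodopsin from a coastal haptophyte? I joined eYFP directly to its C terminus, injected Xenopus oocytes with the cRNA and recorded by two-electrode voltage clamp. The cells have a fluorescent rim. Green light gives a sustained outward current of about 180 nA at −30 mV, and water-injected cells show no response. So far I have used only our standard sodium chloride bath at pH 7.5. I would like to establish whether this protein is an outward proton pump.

Keep your present construct and go straight to identifying the ion.

Construct design becomes a concern when a rhodopsin is silent or barely detectable. A fluorescent protein or even a short epitope attached directly to the C terminus can shut down a working pump. Before calling such a protein inactive, you would test it untagged, and also with an N-terminal targeting leader and the Kir2.1 trafficking signal ahead of the tag. Your fusion already gives 180 nA, so it clearly works, as many direct fusions do. Recloning is unnecessary for your question.

1. Inject fresh oocytes with about 30 ng of the same cRNA. Keep them at 16°C for two to three days with 1 µM all-trans-retinal. Prepare water-injected cells and cells expressing a known proton pump from that batch too.
2. Record from −120 to +30 mV, subtracting the dark current from the illuminated current at each voltage.
3. Replace bath sodium with N-methyl-D-glucamine and repeat the series. Then replace chloride with aspartate, using an agar bridge to keep the bath reference stable. A proton current should survive both changes.
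4. Repeat at external pH values spanning roughly 5.6 to 8.8. Keep the light intensity constant, and return to pH 7.5 between solutions to check for rundown.
5. Plot photocurrent against voltage for every solution, normalizing each cell to its own response in the standard bath.

An outward proton pump gives current that stays outward throughout, becoming smaller as the voltage gets more negative or the bath more acidic. If the current reverses, consider a channel and resequence the plasmid, because a single change at the conserved helix III arginine can make a pump conduct protons passively. If it stays outward, follows those trends and survives both replacements, report outward proton pumping using the fusion you have.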